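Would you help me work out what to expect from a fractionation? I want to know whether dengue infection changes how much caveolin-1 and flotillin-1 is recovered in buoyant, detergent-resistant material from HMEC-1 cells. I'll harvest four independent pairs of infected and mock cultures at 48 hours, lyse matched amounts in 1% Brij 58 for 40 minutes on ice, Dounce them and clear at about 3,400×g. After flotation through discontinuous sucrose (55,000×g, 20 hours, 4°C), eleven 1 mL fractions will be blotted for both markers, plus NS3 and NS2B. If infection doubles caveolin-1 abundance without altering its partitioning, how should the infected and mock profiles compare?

I start from the distinction between amount and distribution. If each sample contains twice as much caveolin-1 and the same proportion floats, every fraction should contain twice as much, including the dense ones.

Could the preparation distort that? Dengue remodels intracellular membranes, and Brij 58 is mild, so a changed detergent-to-lipid ratio could alter what resists extraction. With matched inputs and 1% detergent, though, I would expect a modest effect at most, and unchanged partitioning is the premise here. The low-speed spin could remove some caveolin-1 with debris, but it would have to remove a much larger share from infected lysates to hide a doubling. Keeping samples of the whole lysate and pellet would reveal that.

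The blot could also compress the difference if the peak bands saturate. That is avoidable by running each pair together within the linear range, loading equal fraction volumes. I would not normalise to flotillin-1, since it is itself being tested.

I expect the same caveolin-1 profile shape in both conditions, peaking in the same buoyant fractions near the light sucrose interface, with roughly twice the signal in infected samples. Expressed as percentages of each gradient's total, the profiles should overlap. More buoyant caveolin-1 would therefore reflect greater abundance, without implying recruitment into rafts. Flotillin-1 need not follow it and should match mock unless infection separately affects it. NS3 and NS2B should appear only in infected samples, with their distribution still to be measured.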